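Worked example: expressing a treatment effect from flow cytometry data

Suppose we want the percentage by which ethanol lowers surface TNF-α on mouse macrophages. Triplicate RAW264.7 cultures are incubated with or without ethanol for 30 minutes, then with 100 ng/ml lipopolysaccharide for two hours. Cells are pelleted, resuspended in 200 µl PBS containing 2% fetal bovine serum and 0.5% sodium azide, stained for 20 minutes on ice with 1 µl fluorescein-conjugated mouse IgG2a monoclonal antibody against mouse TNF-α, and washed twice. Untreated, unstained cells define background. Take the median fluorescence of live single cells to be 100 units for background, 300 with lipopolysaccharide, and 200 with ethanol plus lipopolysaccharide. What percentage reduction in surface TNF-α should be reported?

Subtracting background gives 200 units with lipopolysaccharide and 100 with ethanol added, an apparent 50% reduction. This assumes that all fluorescence above that of unstained cells comes from antibody bound to TNF-α.

However, RAW264.7 cells carry FcγRI, which binds monomeric mouse IgG2a with a dissociation constant of roughly 10 nM. Assuming a stock of 0.5 mg/ml, 1 µl in 200 µl gives about 17 nM antibody, enough to occupy a substantial fraction of those receptors. Much of it can survive two cold washes. Fetal bovine serum contains little IgG and is an unreliable block, while ice and azide limit internalisation without preventing binding.

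The competing signals could easily be comparable. Fc receptors number roughly tens of thousands per cell, whereas membrane TNF-α is a transient pool that is continually shed by ADAM17. Unstained cells reveal none of the Fc contribution.

If that contribution is F units in both groups, the true reduction is 100/(200 − F). An F of 50 gives 67%, and an F of 100 gives 100%. If ethanol also changes Fc binding, some or all of the difference could be unrelated to TNF-α.

No percentage reduction in surface TNF-α can therefore be reported from these data, only a 50% fall in background-subtracted antibody fluorescence. The staining should be repeated with excess mouse IgG to block FcγRI as well as anti-CD16/32, which alone does not cover that receptor, or with an Fc-silent antibody. Each treatment needs its own matched isotype or TNF-α competition control for subtraction, alongside stained unstimulated cells.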